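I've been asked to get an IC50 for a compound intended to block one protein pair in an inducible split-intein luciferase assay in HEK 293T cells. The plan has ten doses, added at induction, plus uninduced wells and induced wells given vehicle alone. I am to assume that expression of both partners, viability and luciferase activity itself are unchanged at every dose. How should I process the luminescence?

I'll scale each reading between the control means: percent signal = 100 × (reading − uninduced)/(induced vehicle − uninduced).

A background line fitted to non-interacting pairs matters when ranking many pairs with widely differing expression, where dividing by the tag-only product overcorrects the high end. I have one pair at constant expression, so that distortion cannot arise between doses. With viability and luciferase activity also steady, neither can masquerade as inhibition. I'll fit the scaled values against log concentration with a four-parameter logistic curve and report its IC50.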